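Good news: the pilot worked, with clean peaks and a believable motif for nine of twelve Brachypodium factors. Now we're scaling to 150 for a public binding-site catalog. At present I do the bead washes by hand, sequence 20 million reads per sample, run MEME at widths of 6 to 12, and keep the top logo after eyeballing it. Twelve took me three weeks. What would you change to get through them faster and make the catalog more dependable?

The biggest gains will come from moving to 96-well plates and replacing eyeballing with scripted pass criteria. A plate magnet and multichannel pipette are enough, though a shared bead-handling robot is worth borrowing. Cloning will become the bottleneck, so price synthesis now and check expression before binding.

Make one pooled genomic library for the whole project. Run independent duplicates on separate plates, each with two tag-only wells and a successful pilot factor. Try your nine successes in plates first to check the washes.

Subsample the pilot to 2, 5 and 10 million reads. For this small genome, 5 to 10 million will probably preserve motifs and strong peaks, and the savings will help pay for replicates.

Automate mapping, peak calling and motif discovery in Snakemake or Nextflow, masking regions that recur in controls. Widen MEME to about 6 to 25, since 12 truncates many dimer sites, and keep three to five motifs from the top 600 summits. Require replicate agreement, central enrichment in held-out peaks and roughly 5% of reads in peaks, calibrated against your pilot. Compare with JASPAR using Tomtom to catch swaps, and inspect only flagged samples.

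Keep passing long motifs even if only one half looks familiar, since tight dimers of some MYBs prefer different bases in the other half. Both MEME and searches for two consensus copies can miss such sites, so record a negative dimer search as unresolved.

Expect some families to fail, and give them one retry with the tag moved. Publish reads, peaks, matrices, genome version and quality grades, and list failures so users can tell them from untested factors.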